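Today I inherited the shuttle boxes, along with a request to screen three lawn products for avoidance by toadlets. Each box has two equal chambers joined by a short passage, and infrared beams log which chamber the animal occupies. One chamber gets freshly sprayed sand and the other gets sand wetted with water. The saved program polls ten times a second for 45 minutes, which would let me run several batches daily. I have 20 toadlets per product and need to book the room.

The easy route is to run the saved program and trust its thousands of readings. Yet all of them would come from a period when some toadlets have not moved and others may not have picked a resting place. A product strongly avoided over a day could score near 50%. Beams have the same weakness as cameras here, and adding animals would only narrow an interval around the early behavior. I need to book whole days.

First, I will set each run to about 24 hours, randomize the treated chamber, and keep both floors equally moist. The beams work in darkness, so the normal light cycle can stay. If memory is short, I will store one position every 15 minutes. That should barely shift mean occupancy, though a marginal effect might lose significance.

Second, I will exclude time in the passage and calculate 100 × treated time / (treated time + clean time) for each toadlet.

Third, I will test each product's values against 50% with a Wilcoxon signed-rank test and apply a Benjamini-Hochberg correction across the three. Individuals differ a lot, so trends deserve a follow-up.

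Fourth, I will verify that the animals entered both chambers and graph occupancy by hour and cumulatively. Continued drift means longer runs. This check matters because support for 24 hours comes from a single species on sand, the shortest adequate run is unknown, and time of day may contribute as well as elapsed time.

Fifth, if I can add video, I will divide distance traveled in each chamber by time spent there. More movement per hour on treated sand would fit reluctance to rest there, without proving it independently.

Any short run showing no preference will go down as inconclusive and be repeated for a day. Even clear avoidance will not show that toadlets are protected on real lawns.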